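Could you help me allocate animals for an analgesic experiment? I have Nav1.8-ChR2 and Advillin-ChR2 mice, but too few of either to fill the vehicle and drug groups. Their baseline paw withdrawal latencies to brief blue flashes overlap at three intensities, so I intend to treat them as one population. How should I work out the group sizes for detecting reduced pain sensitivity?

Check that pooling is justified first. Flashes synchronize afferents, so lines that match under pulses can diverge under gradual light. Counterbalance pulses with at least seven ramps per mouse, I(t) = Imax × t/15 s, stopping at withdrawal. Pilot one shared Imax so the faster line responds in 1–2 s. Compare per-mouse median latency and coefficient of variation (SD/mean), keeping nonresponses as censored. If either differs, randomize within line and calculate group sizes from each line's own variance. Evidence for ramps is limited, so let these baselines guide you.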